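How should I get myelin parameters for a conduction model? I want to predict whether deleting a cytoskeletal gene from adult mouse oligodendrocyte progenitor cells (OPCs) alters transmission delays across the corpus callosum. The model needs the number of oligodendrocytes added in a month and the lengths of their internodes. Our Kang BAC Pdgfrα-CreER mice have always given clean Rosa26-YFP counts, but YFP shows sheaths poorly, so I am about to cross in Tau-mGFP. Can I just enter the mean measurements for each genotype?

Change the cross first, because your model needs internodes that demonstrably belong to new oligodendrocytes. Specificity is a property of driver and reporter together. Kang with Tau-mGFP can label so much of the CNS that individual cells cannot be identified at either 7 or 30 days, even after just one tamoxifen dose. The evidence is thin and the cause unknown, and your YFP counts are unaffected.

1. Obtain Rivers Pdgfrα-CreERT2 for the Tau-mGFP cross. It recombines roughly half of OPCs. Check the stock's origin, since the two names are easily confused.

2. Before expanding the colony, stain pilot brains for GFP and PDGFRα at days 7 and 30. Include vehicle-treated and Cre-negative mice, and proceed only if lineage cells are individually resolvable.

3. Sort green cells into OPCs (PDGFRα-positive), premyelinating cells (PDGFRα-negative, no internodes) and myelinating cells (internodes present). By day 30, expect somewhat over half to be myelinating in callosum, against about a fifth in motor cortex. Confirm that genotypes have matching labeled fractions of OPCs, then measure internodes.

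4. Estimate deletion without relying on GFP. Given a functional readout of your gene, the Rivers deleted fraction is approximately (mean reduction with Rivers ÷ mean reduction with Kang) × the Kang deleted fraction. Labeled cells that keep the gene will pull your mutant measurements toward control values.

5. Confirm production using Kang mice without Tau-mGFP, especially if tracing shows no difference. Supply 0.2 mg/mL EdU in drinking water from day 7 for about 24 days, verify that almost every OPC is labeled, and compare densities of EdU-positive, CC1-positive cells. Measure OPC density and survival with this driver as well.

Then give your model internode lengths from Rivers and cell addition from Kang. Run it over a range of length effects, since incomplete deletion may make the measured difference too small.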